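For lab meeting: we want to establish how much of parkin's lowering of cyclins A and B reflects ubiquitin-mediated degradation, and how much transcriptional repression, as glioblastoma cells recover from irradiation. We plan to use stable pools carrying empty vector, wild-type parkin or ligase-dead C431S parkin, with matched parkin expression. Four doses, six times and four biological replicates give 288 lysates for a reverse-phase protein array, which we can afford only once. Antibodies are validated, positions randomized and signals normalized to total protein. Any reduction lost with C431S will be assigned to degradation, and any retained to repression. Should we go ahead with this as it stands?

We have three lines, four doses, six times and four replicates, which accounts for the 288 lysates. Validated antibodies, randomized positions and total-protein normalization deal with the main measurement risks, while pools and matched expression limit clonal and dosage effects. So we should learn reliably how much of the cyclin reduction needs parkin's catalytic cysteine.

To call that fraction degradation, though, we need the ligase to lower cyclins A and B only by speeding their destruction. Suppose instead that parkin ubiquitinates an upstream regulator, such as a transcriptional activator or a G1 cyclin. Fewer irradiated cells then re-enter S phase, E2F and FOXM1 activity stays low, and transcription of both cyclins falls. C431S would abolish the whole effect, and we would score it as entirely degradation even though it arose from reduced synthesis. Because both cyclins vary so strongly through the cell cycle, a modest shift in checkpoint recovery could be enough. The retained fraction is also ambiguous, since a ligase-independent shift towards G1 would expose both cyclins to ubiquitination by APC/C, which we would score as repression.

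Would the doses and times rescue us? They all measure abundance, and the same abundance curve can come from slower synthesis or faster loss. A proteasome inhibitor would not settle it either, because it would stabilize the upstream regulator and disturb the cycle too. We need to observe production and turnover separately.

As it stands, we run a substantial risk of spending our only array on a precise but misassigned split, so we should hold it. First, at one dose and a few recovery times in all three lines, we should measure nascent cyclin transcripts and pulse-chase protein turnover, comparing cells at matched cell-cycle stages. Those rates should carry the claim about degradation versus repression, and the array can then map ligase dependence across dose and time.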